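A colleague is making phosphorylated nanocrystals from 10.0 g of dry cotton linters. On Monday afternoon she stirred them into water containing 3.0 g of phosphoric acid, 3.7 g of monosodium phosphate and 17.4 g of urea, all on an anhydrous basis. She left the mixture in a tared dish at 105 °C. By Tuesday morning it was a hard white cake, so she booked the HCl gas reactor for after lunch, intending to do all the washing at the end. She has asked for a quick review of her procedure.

The recipe is fine, but the booking should move to Thursday afternoon or Friday. After one night, the cake probably still holds more than half its urea. Unwashed material in that state turns black almost instantly in HCl gas, even at room temperature, and washing will not bring it back. Being hard and white does not show that it is cured.

At 105 °C the water leaves first. Urea then decomposes slowly, giving a linear mass loss until about 36 hours, and its labile products keep breaking down until about 55 hours. She should proceed as follows.

1. Return the dish to a ventilated oven at 105 °C, allowing about 72 hours in total. A hotter oven would save time but degrade more cellulose.

2. Weigh it periodically and plot the net mass divided by the initial dry solids, 34.1 g. The ratio should approach 1 − 17.4/34.1, or about 0.49, plus a little for retained ammonia. Stop when the curve has passed its straight section and is nearly level. Heating indefinitely drives off ammonia, which acidifies and browns the cake.

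3. Blend the solid and let it absorb about 6% moisture from the air.

4. Expose a pinch to HCl. If it blackens, cure the rest longer. A light brown surface that deepens only slightly is acceptable.

5. Hydrolyze for four hours at about 1.1 bar HCl. Because phosphate consumes acid, expect her 10 g of cellulose to retain 1.7–3.0 g.

6. Flush out the gas, suspend the solid and neutralize to pH 6.5. If she plans to titrate, displace ammonium with 1 M HCl. Wash to below 50 µS/cm and microfluidize. Check any titration against elemental analysis, since high charge blurs the endpoints.

Urea or its decomposition products appear to cause the blackening, but the mechanism and tolerable residue are unknown. Her own curve and test portion should therefore decide when the batch is ready.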